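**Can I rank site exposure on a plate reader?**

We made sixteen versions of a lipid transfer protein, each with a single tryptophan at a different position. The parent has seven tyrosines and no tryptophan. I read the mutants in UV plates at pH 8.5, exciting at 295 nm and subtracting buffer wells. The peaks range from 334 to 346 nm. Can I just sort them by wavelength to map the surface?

**Best answer**

Light at 295 nm excites ionized tyrosine as well as tryptophan, in a plate just as in a cuvette. Tyrosinate emits at 340-345 nm, and some proteins lower a tyrosine's pKa to 7-8, so it could be present in every protein well. Your buffer wells cannot correct for it. It would pull buried sites toward 345 nm and affect dim tryptophans most, which can scramble your ranking.

Fortunately, you already own the right control. Run the tryptophan-free parent at the same concentration, pH, volume and gain. If its emission is negligible beside your dimmest mutant, go ahead and sort.

If it emits, measure its absorbance at 295 nm across a pH series alongside free tyrosine. An early rise suggests tyrosinate, provided the sample is pure and stays folded. Subtracting the parent is only a rough correction, because each mutation can alter the background.

For the sites that matter, incorporate 7-azatryptophan and probe them with 310 nm excitation and detection near 380 nm. Verify that unlabelled protein gives no band and that labelled protein still transfers lipid normally.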